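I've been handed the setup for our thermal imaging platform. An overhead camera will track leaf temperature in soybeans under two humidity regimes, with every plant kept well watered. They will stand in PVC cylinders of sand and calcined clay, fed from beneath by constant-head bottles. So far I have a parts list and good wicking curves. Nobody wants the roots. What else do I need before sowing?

I need open-bottomed polyethylene sleeves in every cylinder, borders too. Imaging only leaves doesn't excuse me, because wick-fed soybean can grow stunted and shallow-rooted in bare PVC, and I'd be treating those plants as normal. The evidence is narrow and the cause unknown, but I'd omit sleeves only after comparing shoot mass and root depth in replicated lined and bare cylinders.

My wicking curves don't clear the clay, either. It could still spot leaves or kill plants early, so I'll first grow soybeans to maturity in this exact product.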